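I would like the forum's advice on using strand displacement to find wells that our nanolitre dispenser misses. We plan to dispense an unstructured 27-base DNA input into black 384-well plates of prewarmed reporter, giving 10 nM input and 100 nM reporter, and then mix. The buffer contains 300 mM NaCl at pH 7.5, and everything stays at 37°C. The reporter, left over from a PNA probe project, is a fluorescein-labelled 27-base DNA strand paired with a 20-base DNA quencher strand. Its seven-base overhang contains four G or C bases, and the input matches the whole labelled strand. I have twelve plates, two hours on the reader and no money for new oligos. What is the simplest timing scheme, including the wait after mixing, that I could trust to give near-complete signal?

I expect this reaction to be fast. A seven-base toehold with four G or C bases, in 300 mM NaCl, should give a rate constant of roughly 10⁶ per molar per second. Free reporter only falls from 100 to 90 nM, so the rate stays at or above 10⁶ × 9 × 10⁻⁸ = 0.09 per second, a half-time of 0.693/0.09, or about eight seconds.

Could the reporter's history spoil that estimate? PNA would change the kinetics, but both strands here are DNA, so it doesn't apply. A folded input could hide its toehold-binding end, but yours is unstructured, which also makes strong folding of the complementary overhang unlikely.

I wonder next about stalling or reversal. The input gains seven base pairs and leaves no toehold for the quencher strand to return by, so displacement should go essentially to completion. Nor should the reporter melt and light up missed wells, since a typical 20-base-pair duplex is stable at 37°C in this salt. Fluorescein is bright at pH 7.5, and prewarming removes any appreciable temperature lag.

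That leaves sequence-dependent variation in rate. If I allow for a reaction ten times slower, at 0.009 per second, a ten-minute wait leaves exp(−0.009 × 600) = exp(−5.4), or about 0.5%, unreacted. Even then, the signal is near its ceiling, which is set by the input opening a tenth of the reporter.

Does that fit the booking? You have 120/12 = 10 minutes per plate, and a single fluorescence read of 384 wells normally takes only a few. Each plate can incubate while its predecessor is being read, and because the product is stable, waiting a little longer should do no harm.

I would therefore use a plain endpoint assay: dispense, mix, wait ten minutes at 37°C and read once. Start a plate every eight minutes, so the last is ready at 11 × 8 + 10 = 98 minutes. I am very confident that wells receiving input will give near-complete signal, while missed wells remain at reporter background.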